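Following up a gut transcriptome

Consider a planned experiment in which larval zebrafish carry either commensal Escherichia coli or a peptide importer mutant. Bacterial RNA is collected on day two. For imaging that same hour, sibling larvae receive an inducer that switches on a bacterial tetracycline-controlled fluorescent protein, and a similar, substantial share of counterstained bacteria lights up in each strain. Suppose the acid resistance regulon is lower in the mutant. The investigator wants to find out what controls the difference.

The usual route from a regulon to its regulator is appropriate here. That route goes astray when an importer mutant has lost its general capacity for induction in the host, since genes that wild type turns on then look selectively reduced. In this experiment, the imaging label is itself an unrelated inducible gene. The mutant switches it on inside the fish at the time of RNA collection, so the investigator can proceed directly.

Begin by grouping the affected genes according to their known regulators, and favor a regulator whose targets shift consistently in the expected direction. Inactivate it in both the parent and the importer mutant. Colonize larvae with each of the four strains and measure representative target transcripts on day two. For a repressor, restored expression in the double mutant, up to the level of the repressor mutant alone, supports its involvement.

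The existing images also show whether the strains occupy different gut regions, where they might meet different signals. Use those locations and the target patterns to choose the first regulator to test.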